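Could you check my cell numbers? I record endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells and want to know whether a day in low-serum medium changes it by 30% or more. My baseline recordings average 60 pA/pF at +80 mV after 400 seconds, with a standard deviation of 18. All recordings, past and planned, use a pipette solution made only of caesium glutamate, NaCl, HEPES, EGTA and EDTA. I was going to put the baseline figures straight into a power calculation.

Native TRPM6/TRPM7 current is inhibited by pipette MgATP, and TRPM6 weakens that inhibition only about twofold. This matters when someone measures a nucleotide-free baseline and then adds MgATP for the main experiment, since 5 mM leaves only about 30% of the current. Your solution contains no nucleotide and stays the same throughout, so your baseline applies directly. Go ahead as you intended.

A 30% change is 18 pA/pF, or one standard deviation. For 80% power at a two-sided 5% level, use n ≈ 16 × (SD/difference)². That gives 16 cells per group, or 17 with an exact t-test calculation. Allow extra attempts for lost seals.

Interleave treated and control cells on each recording day, and draw them from several independent cultures. The calculation assumes independent cells, so increase the numbers if cultures differ appreciably. Keep measuring the developed outward current at +80 mV, and confirm its identity by outward rectification and suppression by high internal Mg2+. Then compare current densities, with culture as a blocking factor, and report the difference with its confidence interval.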